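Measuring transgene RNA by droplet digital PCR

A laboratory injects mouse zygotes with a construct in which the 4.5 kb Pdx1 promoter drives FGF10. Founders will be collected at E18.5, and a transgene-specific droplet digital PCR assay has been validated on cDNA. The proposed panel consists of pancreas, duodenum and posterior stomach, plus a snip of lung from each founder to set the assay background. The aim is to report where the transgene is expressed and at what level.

Transgene RNA in a late embryo reflects both where the promoter was once active and what the cargo did to those cells. Normal lung has weak PDX1 around E12.5 and loses it by E14.5. FGF10 maintains progenitors and apparently preserves these cells, which keep producing it. Expect severe lung malformation with local expression in about half of founders. Using their lung as background would subtract real signal from the whole panel.

1. List organs that share the target's origin and respond to the cargo, judging by receptors and knockout phenotypes. Here, lung is an expected expression site.
2. Stain these organs for endogenous PDX1 at bud stages, with exposures that reveal faint signal. A blank late section does not qualify a tissue as negative.
3. Collect before birth, since affected pups can die perinatally. Keep the candidate organs from every founder, and note enlarged lobes or widely spaced terminal branches.
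4. Process all five lung lobes separately, for both RNA and sections. This step matters most, because sometimes only one lobe is affected, and no assay can detect RNA in tissue that was left behind.
5. Set background with nontransgenic littermates, and include reactions without reverse transcriptase. Normal-looking transgenic lobes may have been exposed earlier.
6. Confirm the source by in situ hybridization at several levels. Small clusters of secreting cells can deform a large region.
7. Co-stain for FGF10 and PDX1. Persistent PDX1 supports maintenance of an early population.
8. Count affected independent founders, since recurrence implicates the construct over the integration site. The chance of at least one among n is 1 − (1 − p)^n, about 97% for five founders at p = 0.5.

The frequency is rough and describes visible malformation, so your transcript detection rate may differ. The mechanism is inferred from staining, and repressor elements missing from the fragment could contribute. Other organs need testing before they are called negative.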